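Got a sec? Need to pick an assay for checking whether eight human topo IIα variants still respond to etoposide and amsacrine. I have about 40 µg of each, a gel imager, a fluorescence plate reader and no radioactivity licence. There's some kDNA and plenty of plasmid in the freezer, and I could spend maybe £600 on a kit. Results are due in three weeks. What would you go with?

I'd use a plasmid cleavage assay. Both drugs are poisons, so linear DNA directly reports the response you care about, and you need no kit or radioactivity.

Start with 300 ng supercoiled plasmid and about 0.5 µg enzyme in 20 µL of 10 mM Tris pH 7.9, 100 mM KCl, 5 mM MgCl2, 0.1 mM EDTA and 1 mM ATP. Try five threefold dilutions from 200 µM etoposide or 50 µM amsacrine, with constant DMSO. After ten minutes at 37°C, add SDS to 0.5%, then EDTA and proteinase K, and digest for 30 minutes at 45°C. SDS must go first, because EDTA lets the breaks reseal.

Run 1% agarose with ethidium bromide, including wild type, no-drug and linearised plasmid lanes. Compare percentage linear DNA at matched enzyme amounts, subtracting each enzyme's no-drug background. Don't normalise each curve, since resistance may show only as a lower plateau. Check that the curves level off, and call a variant sensitive only if both its plateau and half-maximal concentration are close to wild type. Triplicates will take about 20 µg per variant.

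In week one, optimise the enzyme amount on wild type and check each variant by kDNA decatenation, so a dead prep isn't mistaken for a resistant one. That leaves a week for titrations and one for repeats.

If cleavage is too faint even with wild type, drug inhibition of decatenation uses much less protein. A normal IC50 would leave sensitivity undetermined, though, because a drug can block catalysis while trapping few cleavage complexes. A plate kit would only be worthwhile for many more samples.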